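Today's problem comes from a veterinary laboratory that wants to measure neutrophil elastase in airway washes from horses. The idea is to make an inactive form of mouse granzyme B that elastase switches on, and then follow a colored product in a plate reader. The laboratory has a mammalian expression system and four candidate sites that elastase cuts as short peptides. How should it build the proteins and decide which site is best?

Most of you would remove the natural propeptide and put each site in its place. But what lies upstream of the site can determine how much activatable enzyme you get. Without trypsinogen's acidic, enterokinase-cleavable segment, a retargeted trypsin can express poorly and give severalfold less activity, and a retargeted granzyme B may give none you can detect. You could discard four good sites that way.

So borrow that segment, even though it is foreign to granzyme B. Order the parts as signal peptide, acidic propeptide, elastase site, and mature enzyme. The cut must expose the exact mature N-terminus, and everything upstream then leaves with it. Put any purification tag at the C-terminus.

Compare all four sites in that scaffold. If one has already failed without the segment, test both versions side by side before rejecting it. Write down yield and activity per milligram separately. When both are low, suspect the scaffold, since equal masses of protein can hold very different amounts of activatable zymogen.

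Next, follow activation over time with and without elastase, and choose a time on the plateau. Granzyme B may need about a day. Do not blame a weak signal on self-digestion without checking, as the activated enzyme can last for weeks. Then titrate substrate and divide activated Vmax by untreated Vmax. That is your signal window. Confirm propeptide loss on an immunoblot, and locate the cut by N-terminal sequencing.

Last, try the other proteases a wash might contain, and check whether its inhibitors block activation. Enterokinase can still switch this design on, so samples containing it are unsuitable. Never assume that leftover inserted residues keep the enzyme off.

The evidence here is narrow, and it does not include elastase. The segment may help folding or site presentation, but the mechanism is unproven. Start with it, and measure its benefit against a matched construct lacking it.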